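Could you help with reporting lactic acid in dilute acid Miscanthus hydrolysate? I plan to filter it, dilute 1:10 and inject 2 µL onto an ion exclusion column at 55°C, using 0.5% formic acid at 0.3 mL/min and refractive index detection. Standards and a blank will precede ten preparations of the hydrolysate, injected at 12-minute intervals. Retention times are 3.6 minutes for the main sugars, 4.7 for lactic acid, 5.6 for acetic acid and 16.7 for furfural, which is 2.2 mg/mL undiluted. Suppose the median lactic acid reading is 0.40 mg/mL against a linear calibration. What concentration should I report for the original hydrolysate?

An isocratic column keeps eluting earlier samples after the next injection, and refractive index detection cannot distinguish overlapping compounds. Furfural at 16.7 minutes will emerge 4.7 minutes into the following run, exactly on lactic acid. Nine of your ten preparations will be affected, and therefore so will the median, while the preceding standards and blank look clean.

Don't report 4.0 mg/mL. Diluted furfural is 0.22 mg/mL, so with broadly similar detector responses it could supply roughly half the reading, leaving a very rough 2 mg/mL in the original. Only the first hydrolysate injection escapes the overlap. Rerun at intervals of 20 minutes or more, and multiply that result by ten.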